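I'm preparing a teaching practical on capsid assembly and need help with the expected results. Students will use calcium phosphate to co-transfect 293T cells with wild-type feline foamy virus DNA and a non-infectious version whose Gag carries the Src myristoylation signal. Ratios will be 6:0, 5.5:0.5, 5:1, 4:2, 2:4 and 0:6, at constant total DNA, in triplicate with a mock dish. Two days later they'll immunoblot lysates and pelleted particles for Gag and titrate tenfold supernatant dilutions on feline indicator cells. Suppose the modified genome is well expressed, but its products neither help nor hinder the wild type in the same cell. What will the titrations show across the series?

If the modified genome neither helps nor hinders, we can treat it as filler DNA and follow the wild-type share, which runs 100%, 92%, 83%, 67%, 33% and zero.

Should titre track that share? Calcium phosphate delivers many plasmids per cell, so saturation could flatten the curve somewhat. We would need strong saturation to erase the trend, and rough proportionality is the sensible expectation over this narrow range. We also need to consider resolution. Our largest drop among the mixtures is threefold, or about half a log, which is less than one dilution step. Counting stained cells should reveal that, but the 8% and 17% drops will disappear into transfection scatter.

So we should expect a nearly flat series with a modest decline, followed by no detectable infectivity at 0:6, as in the mock. If 6:0 gave an illustrative 100,000 units/mL, the mixtures would give roughly 92,000, 83,000, 67,000 and 33,000. All five wild-type-containing samples should reach the same endpoint dilution or be one step apart, so we should have students count foci. That gentle decline reflects dilution of wild-type DNA, and only a much steeper fall would suggest dominant-negative interference.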